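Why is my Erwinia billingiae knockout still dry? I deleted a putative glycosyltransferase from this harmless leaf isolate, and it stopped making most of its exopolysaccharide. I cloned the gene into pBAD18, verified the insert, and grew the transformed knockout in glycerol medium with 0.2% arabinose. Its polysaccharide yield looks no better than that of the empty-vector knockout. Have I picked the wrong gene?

What stands out is that you tested a multicopy construct only under strong induction. Leakage from pBAD18 can provide enough glycosyltransferase, whereas an excess can leave cells as dry as the knockout. Repeat without arabinose or glucose, alongside empty-vector knockout and wild type. Reproducible recovery there is complementation. Also induce your construct in the wild type. If production or growth suffers compared with empty vector, your original negative is uninformative. This behavior is documented only narrowly, so keep induced cultures in the repeat in case your gene needs them.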